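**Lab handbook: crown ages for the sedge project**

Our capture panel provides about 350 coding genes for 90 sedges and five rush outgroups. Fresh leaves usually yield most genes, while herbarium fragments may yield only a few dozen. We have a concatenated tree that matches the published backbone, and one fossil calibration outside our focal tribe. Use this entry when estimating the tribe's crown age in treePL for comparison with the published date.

1. **Promise no agreement yet.** Age scales roughly with crown depth divided by calibrated node depth. Processing alone can move this ratio by tens of percent even when trees match.
2. **Reproduce the published pipeline and align at least two ways, one codon-aware.** Resampling a single alignment cannot reveal effects shared by all its replicates.
3. **Filter each alignment at 15%, 50% and 80% of genes per sample.** Patchy samples can distort depths. Adjust the cutoffs to retain taxa defining both nodes.
4. **Re-estimate branch lengths, cross-validate smoothing and date bootstraps for each matrix.** Leave the calibration unchanged so that differences reflect processing.
5. **Trace non-overlapping intervals.** Examine depth ratios, rush alignments and long terminal branches. Alter one step at a time and repeat on shared taxa, since filtering also changes sampling.
6. **Vary calibration age and clock model on the preferred, youngest and oldest versions.** These add further uncertainty.
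7. **List every age and interval, and lead with the sensitivity range.** It is not a 95% interval. Pick the preferred age by data quality, because too little is known to assume that older or younger is better.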